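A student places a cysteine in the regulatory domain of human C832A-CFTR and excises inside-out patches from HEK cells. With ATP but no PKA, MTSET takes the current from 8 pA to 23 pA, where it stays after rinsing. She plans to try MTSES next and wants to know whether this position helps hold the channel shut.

**Does the lasting rise implicate her cysteine?**

No. C832A retains native cysteines, and MTSET alone doubles or triples its current, with or without PKA. Responsive sites rise nearer ten- to twentyfold before PKA.

**What comparison would settle it?**

She should divide post-washout current by ATP-only current in replicate mutant and parent patches, requiring a significantly larger mutant ratio.

**Should MTSES follow?**

No. Just 50 µM strongly and irreversibly inhibits the parent. Laboratories' findings differ, however, so she should verify both reagents' effects on plain C832A.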